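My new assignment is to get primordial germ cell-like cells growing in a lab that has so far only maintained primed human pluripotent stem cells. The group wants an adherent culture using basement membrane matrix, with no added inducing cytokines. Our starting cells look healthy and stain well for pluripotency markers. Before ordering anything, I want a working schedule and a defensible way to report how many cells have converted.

Most people would seed, wait overnight, and add matrix while taking away the ROCK inhibitor. It saves a medium change, but it would leave me with columnar epiblast-like cysts or flat amniotic tissue and none of the cells I want. I could not fix that by altering density or adding a gel bed. The matrix has to go on about two hours after seeding. Amnion-like cells then emerge and recruit their neighbours to the germline, probably through BMP and WNT. Why the delay matters so much remains unknown.

So I will begin by coating plates with 1% Geltrex for no less than an hour at 37°C. Hour zero is when I seed single cells, at 30,000 per cm² in mTeSR with 10 µM Y-27632, and return them to 37°C.

While they attach, I will mix Geltrex into cold mTeSR to 4% (v/v), including 10 µM Y-27632 because the cells will still be fragile. At hour 2, I will gently swap their medium for this mixture. At hour 24, they get the same mixture minus Y-27632, and I will repeat that feed every day.

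I need extra wells to follow the sequence. ISL1 should show by hour 24, SOX17 in ISL1-negative cells around hour 36, and small clusters by day 3. One well will receive 500 nM LDN193189 over the first two days as my negative control.

Irregular cysts would encourage me, but my reported yield will be marker-positive cells over total cells. Since endoderm also expresses SOX17, I will require TFAP2C and NANOG alongside it. I anticipate a few percent on day 3.

The evidence for exactly two hours is coarse, and our line is untried. My first run will therefore include overlays at 2, 12 and 24 hours, and the day 3 counts will settle our schedule.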